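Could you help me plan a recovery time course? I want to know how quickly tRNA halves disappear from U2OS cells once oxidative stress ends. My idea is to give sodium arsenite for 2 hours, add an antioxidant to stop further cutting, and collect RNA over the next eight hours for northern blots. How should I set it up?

Your clock depends on an antioxidant stopping cleavage. In U2OS cells, N-acetylcysteine (NAC) blocks cleavage induced by menadione but leaves arsenite's untouched, and peroxide gives few halves, if any, to follow. Labs disagree on this, so first blot all three with and without 5 mM NAC, checking viability. Also test whether NAC works when added late. Only describe the cleavage as oxidation-driven if a non-thiol antioxidant other than ascorbate blocks it too. If the pilot agrees, give 100 µM menadione for 2 hours, wash into NAC medium and start sampling.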